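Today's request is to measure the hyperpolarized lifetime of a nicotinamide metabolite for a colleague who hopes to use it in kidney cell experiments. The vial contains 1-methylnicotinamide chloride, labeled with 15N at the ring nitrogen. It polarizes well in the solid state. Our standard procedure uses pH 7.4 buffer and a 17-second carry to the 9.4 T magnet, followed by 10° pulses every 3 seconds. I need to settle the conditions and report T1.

I'll dissolve in the standard pH 7.4 buffer and carry the sample over promptly, as usual.

The case that would worry me is nicotinamide itself, whose exposed ring nitrogen loses polarization within seconds at low field in neutral solution. Proton exchange at that site is the likely, though unproven, reason. That compound needs ordinary water at pH 12–13, far above its pKa, and D2O is no remedy. My vial, however, holds the 1-methyl compound. Its ring nitrogen already carries a methyl group and cannot take up a proton, and it survives neutral transfer. Strong base would only add a risk of degradation and a neutralization step before the cell work.

That leaves a routine measurement. I'll log the transfer time, integrate the peak in each spectrum and fit an exponential to obtain T1obs. Then I'll remove the pulse losses with 1/T1 = 1/T1obs + ln(cos 10°)/(3 s).

Experience with these compounds is limited and varies by lab, so I'll confirm that the first run gives a clear signal and repeat it before sending my colleague the number.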